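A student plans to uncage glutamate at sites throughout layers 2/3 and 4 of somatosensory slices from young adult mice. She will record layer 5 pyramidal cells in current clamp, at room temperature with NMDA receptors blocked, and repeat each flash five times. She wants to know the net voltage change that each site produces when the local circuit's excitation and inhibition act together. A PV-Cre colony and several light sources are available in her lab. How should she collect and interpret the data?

**Question 1. When does inhibition recruited by the flash mislead an experimenter, and does it do so here?**

It misleads when the goal is excitatory input strength. Uncaging activates parvalbumin (PV) interneurons along with excitatory cells, and standard maps of these pathways miss about a third of the input detected with PV cells silenced. That goal calls for mapping with and without halorhodopsin silencing. This student, though, wants the combined outcome of excitation and inhibition. Whatever PV cells take away from the response is part of her answer, and silencing them would change the quantity she set out to measure.

**Question 2. What steps should she follow?**

She should use an ordinary uncaging protocol.

1. Choose a potassium-based internal solution with near-physiological chloride, and keep GABA receptor blockers out of the bath.
2. Keep the starting membrane potential consistent, since it sets the driving forces for excitation and inhibition.
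3. Fix the flash power and duration, register the grid to the layer boundaries, and leave time for recovery between flashes.
4. Flag sites where glutamate directly depolarizes the recorded cell's dendrites, recognizable by their nearly immediate onset, and analyze them separately.
5. Subtract the pre-flash baseline, average the five repeats, and calculate the mean voltage change over a fixed window, keeping its sign.
6. Summarize the sites by layer for each cell, and then across cells.

**Question 3. What may she conclude from a site with little or no response?**

She may conclude that stimulating it has little net effect on the cell under her conditions. She cannot infer that it lacks excitatory connections, because inhibition may offset excitation there. Her question does not require separating those possibilities. She should leave PV cells active, collect the standard map, and report it as the net response to uncaging with inhibition intact.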